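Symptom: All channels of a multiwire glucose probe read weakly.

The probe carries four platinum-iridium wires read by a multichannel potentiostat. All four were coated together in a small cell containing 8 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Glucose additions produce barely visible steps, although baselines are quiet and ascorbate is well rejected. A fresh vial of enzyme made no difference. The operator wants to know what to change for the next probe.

Ascorbate rejection reflects how well the polymer has sealed, and a fully sealed film can be almost empty of active enzyme. Suspect the low monomer concentration first. Baths near 10 mM can give roughly fifty times less glucose response than nearly saturated ones, however generous their enzyme-to-monomer ratio appears.

To locate the fault, calibrate each channel with hydrogen peroxide and divide its glucose slope by its peroxide slope. If peroxide responds normally but the quotient is far below about 2%, the problem lies with the enzyme. If peroxide is also weak, inspect the electrode surface and connections.

To correct poor loading, coat new probes at 300 mM monomer before spending more on enzyme. At that strength, 1 mg/mL usually serves as well as 5 mg/mL. Judge the repair by whether ascorbate current divided by glucose current falls, using 1 mM of each.

Run several probes from the old bath alongside, because reports differ and the trend may reverse in other formats, such as flow injection. This diagnosis need not apply if enzyme is crosslinked on afterward.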